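An embryologist would assume that beads soaked in the same growth factor remain equal sources. But I read that in tissue stripped of heparan sulphate they run down, possibly through faster release, and an initially stronger gradient almost disappears within hours.

Immunologists have similar trouble when they block secretion to trap interferon inside monkey blood cells for staining. Sooty mangabey cells respond quickly and stop sooner than macaque cells, so a late block can make them look unresponsive. In both cases, the observer arrives after the evidence has gone.

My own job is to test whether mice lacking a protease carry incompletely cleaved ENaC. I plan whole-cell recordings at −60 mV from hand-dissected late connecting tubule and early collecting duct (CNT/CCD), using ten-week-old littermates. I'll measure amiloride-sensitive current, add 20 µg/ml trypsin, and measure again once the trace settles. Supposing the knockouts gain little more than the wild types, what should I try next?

I'd be starting a process and judging it only after a wait. Anything that undoes the response has that whole wait in which to work, so a large effect can pass for a small one.

Trypsin is my bead or immune stimulus, the extra current is my gradient or interferon, and the settled trace is my late look. Here the current usually peaks within 3–5 minutes and then falls, probably through channel degradation. I could dismiss a protease that really matters. There's also something neither parallel would tell me: CNT/CCD current creeps up without trypsin, so waiting longest for weak responders flatters them. Earlier reading alone won't remove all that drift.

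So next I'll fix the time and correct for the creep. I'll wash out and reapply 4 µM amiloride in two-minute cycles throughout, recording two baseline cycles before trypsin enters both solutions at time zero. For each cell, I'll divide the amiloride-sensitive current at +3 minutes by that at −1 minute, cycling on past five minutes to see the shape. Separate cells of each genotype will get a mock exchange, and I'll subtract their mean +3 minute ratio from each matching treated cell's ratio.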